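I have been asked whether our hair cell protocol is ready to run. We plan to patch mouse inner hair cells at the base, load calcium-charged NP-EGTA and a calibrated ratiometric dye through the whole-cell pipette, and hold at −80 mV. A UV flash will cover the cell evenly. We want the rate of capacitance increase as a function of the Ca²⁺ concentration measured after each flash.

The loading device stays connected and changes the cell's contents, which makes me pause, since a measuring tool can reset the process it reports. When Ca²⁺ is released at one end of a hair cell, an attached pipette can slow its spread and make it look directional, probably by feeding in fresh chelator.

For that to mislead me, though, I would have to be measuring travel from one place to another. Our flash raises Ca²⁺ everywhere at once, and we read the level actually reached. If unspent cage lowers that level, the point simply falls at a lower concentration on our plot.

Capacitance recording needs electrical access, and this is a standard, appropriate use of whole-cell loading. I will approve the protocol as written: fill through the pipette, flash, and plot the capacitance rate against measured Ca²⁺.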